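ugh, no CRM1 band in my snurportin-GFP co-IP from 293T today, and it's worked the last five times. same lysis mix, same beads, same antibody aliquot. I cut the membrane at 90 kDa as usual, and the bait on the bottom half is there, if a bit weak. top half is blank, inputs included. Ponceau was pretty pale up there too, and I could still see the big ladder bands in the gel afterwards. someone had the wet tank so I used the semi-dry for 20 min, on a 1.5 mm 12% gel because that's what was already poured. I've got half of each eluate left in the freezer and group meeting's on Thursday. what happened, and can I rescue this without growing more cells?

Almost certainly the transfer failed, and your frozen eluates should be enough to rescue it. CRM1 is about 120 kDa, and 20 minutes of semi-dry is too little to move it out of a thick 12% gel. The stranded ladder, pale Ponceau and blank inputs all agree, while the smaller bait got across only partly.

1. If you still have the gel, wet and unfixed, transfer its top half onto a fresh membrane overnight in the tank. The bands may have diffused, but it costs no sample.
2. Pour a 1.0 mm 8% gel, or borrow a 4 to 15% gradient. Warm the eluates until any precipitated SDS dissolves, spin, and load them with the control IP and inputs. If you have no input left, any 293T lysate will serve as a blotting control.
3. Wet transfer at 100 V for 90 minutes with an ice pack, or 30 V overnight in the cold room. Use Tris-glycine with 10% methanol, adding 0.02 to 0.05% SDS to help large proteins leave the gel.
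4. Before cutting or blocking, check that the big ladder bands have crossed and the input lanes stain with Ponceau above 100 kDa. Keep the gel in buffer until then, so you can transfer any remainder onto a second membrane.
5. Cut at 90 kDa and probe as usual. Running the gel by Tuesday leaves room for an overnight primary and imaging on Wednesday.

If the tank is taken again, a conventional semi-dry should manage the thinner 8% gel at 15 to 20 V for 45 to 60 minutes, but try it with spare lysate before committing the eluates.

Should the inputs stay blank despite a good Ponceau, reprobe that membrane with fresh CRM1 antibody and secondary. For Thursday, you also have five good experiments to fall back on, and today's blot says nothing against them.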